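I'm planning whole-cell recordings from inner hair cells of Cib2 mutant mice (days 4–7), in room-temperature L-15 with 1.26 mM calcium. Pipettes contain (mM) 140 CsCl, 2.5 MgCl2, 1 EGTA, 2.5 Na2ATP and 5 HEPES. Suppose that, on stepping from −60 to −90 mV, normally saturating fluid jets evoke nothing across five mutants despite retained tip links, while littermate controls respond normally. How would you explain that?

Retained tip links with no current point to the channel complex, provided the recording conditions aren't selectively silencing mutants.

Since CIB2 binds calcium, its loss might conceivably leave 1 mM EGTA unable to prevent calcium inhibition. But whole-cell dialysis replaces mobile buffers in both genotypes, and calcium entering through transduction channels drives adaptation, reducing or shifting the response. A saturating jet should still evoke an onset current. Abolishing that would require sustained, nearly complete inhibition despite continuous EGTA supply, which is very unlikely.

EGTA leaking from the approaching pipette could break tip links, but it is quickly diluted into excess bath calcium, and your links remain. The other ingredients offer no better explanation: caesium blocks potassium channels but permeates transduction channels, ATP binds much of the magnesium, and L-15 itself contains no aminoglycoside. Stepping to −90 mV increases the driving force, and normal littermate responses validate the solutions and jet.

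I would conclude that CIB2 is required for functional mechanotransduction in these early postnatal inner hair cells, most plausibly through its association with TMC1 and TMC2. The recordings cannot distinguish channels missing from the tips from channels that are present but cannot be opened by tip-link tension.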